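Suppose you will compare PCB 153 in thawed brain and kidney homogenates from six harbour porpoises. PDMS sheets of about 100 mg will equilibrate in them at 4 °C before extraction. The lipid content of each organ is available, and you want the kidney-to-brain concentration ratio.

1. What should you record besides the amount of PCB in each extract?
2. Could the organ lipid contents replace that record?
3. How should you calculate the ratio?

1. Weigh every sheet on a microbalance before exposure, and again after wiping, briefly rinsing with water and drying it. PDMS absorbs lipid, whose PCB load inflates the apparent polymer concentration. Use triplicate sheets and blanks for each organ to check that the gain exceeds weighing noise and matches the blank-subtracted extractable lipid.

2. No, they would rank the organs backwards. Sheets gain about half as much in brain as in kidney, although brain is fattier. One shared gain would also miss this difference. If the added weight is all equilibrated lipid and the partition coefficient is 23, ignoring the difference raises the kidney-to-brain ratio by roughly 7%.

3. Calculate C = A / [m(1 + Kf)] for each sheet. A is the blank-corrected amount, m the initial mass, f the gain divided by m, and K the lipid/PDMS partition coefficient for PCB 153. If the checks pass, start with each sheet's own f, using organ means should weighing noise dominate. Then divide kidney C by brain C for each porpoise.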